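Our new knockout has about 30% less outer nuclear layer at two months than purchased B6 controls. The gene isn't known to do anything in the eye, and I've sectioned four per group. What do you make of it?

My first suspicion is a background difference between your line and the purchased mice. A 30% loss is worth pursuing, but you need wild-type littermates before attributing it to the gene.

Start by genotyping stored DNA for Crb1 rd8. It's carried by C57BL/6N and the many knockouts made from its ES cells, but absent from 6J, so check which substrain you bought too. It typically causes folds, rosettes and patchy thinning, especially inferiorly, so uniform loss would point to something else. Homozygous rd1 would have removed almost the whole layer by now.

Next, rule out sectioning, since oblique cuts, different retinal locations or different fixation can produce a gap this large. Have someone blinded count rows of nuclei at fixed distances from the optic nerve head in vertical sections through it. Around 10 to 12 rows is normal centrally. If the inner nuclear layer differs by the same proportion, suspect geometry or processing. OCT on a few live mice would settle that in an afternoon.

Housing is the other candidate, particularly if your line is albino or kept on a bright top shelf. Light damage is usually worst superiorly, and moving cages lower is an easy fix.

The deciding experiment is to cross heterozygotes and compare about six to eight knockouts with as many wild-type littermates, housed and processed together. If both are thin, it's background or environment. If thinning follows the knockout with rd8 excluded, you probably have a real phenotype, and having no known role in the eye counts for little against it. Check retinal and RPE expression in public single-cell data, then do OCT and ERG at one, two and four months to separate a developmental deficit from progressive loss. An independent allele or a rescue would exclude a linked passenger mutation.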